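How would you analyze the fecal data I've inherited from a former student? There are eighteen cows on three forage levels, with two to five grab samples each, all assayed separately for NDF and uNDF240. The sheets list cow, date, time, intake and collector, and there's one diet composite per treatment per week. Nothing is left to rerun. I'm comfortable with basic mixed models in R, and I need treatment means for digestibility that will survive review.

I'd calculate one digestibility value per cow and make that the main analysis, with a mixed model as a check. Assuming each cow was individually fed one diet, you have eighteen experimental units, and the grabs are subsamples.

First find out when feed was delivered, and tabulate treatment against hours since feeding, week and collector. Fecal uNDF240 cycles through the day, so uneven timing can show a false diet effect. On a dry TMR fed once each morning, calculated NDF digestibility tends to read low in the first four hours and high at 10 to 12 hours, though silage or another schedule may shift that. If any of these factors coincides completely with treatment, no model can separate them, and you'll need to say so.

Average each cow's fecal NDF and uNDF240 on a dry matter basis, and match them to that week's diet composite. DM digestibility is 100 × (1 − diet uNDF/fecal uNDF), and NDF digestibility is 100 × [1 − (diet uNDF/fecal uNDF) × (fecal NDF/diet NDF)]. If a cow spans weeks, calculate by week and then average. Fit lm(ndfd ~ treatment), adding block if there was one, and use emmeans for means, confidence intervals, and linear and quadratic contrasts on the actual forage levels. Leave intake out as a covariate, since treatment can affect it, and report it separately.

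For the check, calculate digestibility per grab and fit lmer(ndfd ~ treatment + time_bin + week + (1|cow)), with two or three bins of hours since feeding, week as a factor and Kenward-Roger degrees of freedom. Treatment should get roughly 15 denominator degrees of freedom. Try adding collector too. If sampling times were unbalanced and adjustment moves the means, report the adjusted ones as primary and show both. Keep the cows with only two grabs, but confirm that your conclusions hold without them.

The weak point is the diet composites, because their error is shared across a treatment and largely missing from your standard errors. Plot them by week, then recalculate with each diet's uNDF shifted by its week-to-week standard deviation to see which differences hold. In the paper, call the results apparent digestibility from spot samples, and state that marker recovery was assumed complete. Give the sampling times too, and if they cluster in one part of the day, note the likely direction of bias without correcting for it.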